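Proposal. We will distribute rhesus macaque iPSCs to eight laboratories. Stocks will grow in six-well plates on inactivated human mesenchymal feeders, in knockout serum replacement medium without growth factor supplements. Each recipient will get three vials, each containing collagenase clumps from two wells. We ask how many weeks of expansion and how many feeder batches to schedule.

Review. Both estimates rest on a harvest method whose yield in this culture is assumed. A precaution that pays under one set of conditions can be wasteful under another, and every quantity calculated from it inherits the waste. If clumps are inefficient here, 48 wells overstates your need.

For human pluripotent cells on these feeders without added bFGF, freezing Accutase single cells gives more colonies than freezing collagenase clumps, without ROCK inhibitor, plausibly because there are far more potential founders. Supplementing with bFGF depresses their recovery. Macaque cells may differ, and there is no dependable multiplier to budget with.

Schedule a pilot first. Freeze matched wells by both methods, thaw each in triplicate without bFGF, and count undifferentiated, alkaline phosphatase-positive colonies around day 12. Divide each mean by the fraction of a harvested well plated, confirm markers and karyotype, and size the expansion from the better yield.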